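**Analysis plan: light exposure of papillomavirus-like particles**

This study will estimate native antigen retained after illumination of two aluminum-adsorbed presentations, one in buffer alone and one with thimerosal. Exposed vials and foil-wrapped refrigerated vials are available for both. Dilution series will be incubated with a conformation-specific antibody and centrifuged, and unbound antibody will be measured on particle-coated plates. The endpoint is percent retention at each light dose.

Each presentation's wrapped vials will serve as its own concurrently assayed reference. Their four-parameter logistic asymptotes and slope will constrain exposed samples of that presentation alone, subject to adequate fit. Retention will equal 100 × wrapped EC50/exposed EC50, with EC50 denoting the half-response concentration.

Parameters will not be pooled, because thimerosal carried into the wells can suppress maximum signal and reshape the curve, possibly through coating or antibody damage, inflating apparent retention. As this is unverified for these particles, unconstrained curves from both wrapped sets will be compared first.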